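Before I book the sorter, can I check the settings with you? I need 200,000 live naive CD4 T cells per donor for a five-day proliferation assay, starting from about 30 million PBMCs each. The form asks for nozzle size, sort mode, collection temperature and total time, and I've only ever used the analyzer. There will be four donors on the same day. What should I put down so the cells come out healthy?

Put down a 100 µm nozzle (about 20 psi), purity mode, collection at 4°C and three hours, including setup and purity checks.

Naive CD4 cells are typically 10–20% of PBMCs, so you have plenty. At 5,000 events per second, expect 10–20 minutes per donor, longer for older donors. Collect 300,000 each to cover washing losses.

Sort live CD4+ CD45RA+ CCR7+ T cell singlets. Bring them freshly filtered at 5–10 million per mL in PBS with 2% serum, along with unstained and single-stain controls.

Collect into serum-coated polypropylene tubes holding 1 mL of complete medium, then spin at 300 g for ten minutes, recount and rest them for an hour or two at 37°C before stimulating. If 90–95% purity would do, magnetic negative selection is a gentler alternative.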